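When is a selective mutant less selective than its name?

Consider a "droplet-deficient" form of the splicing protein TDP43, with all aromatics replaced in its disordered stretches. It splices poorly, apparently showing that droplets matter. But two lost tryptophans help splicing by another route, and a version lacking only phenylalanines splices well without droplets.

Consider also "TEAD-binding-deficient" YAP, a gene regulator mutated to lose one partner. Its grip on another, SRF, weakens too. Some mammary cell responses therefore disappear with the mutation, although depleting TEAD itself increases them.

Each name records the designer's intention and omits a second injury.

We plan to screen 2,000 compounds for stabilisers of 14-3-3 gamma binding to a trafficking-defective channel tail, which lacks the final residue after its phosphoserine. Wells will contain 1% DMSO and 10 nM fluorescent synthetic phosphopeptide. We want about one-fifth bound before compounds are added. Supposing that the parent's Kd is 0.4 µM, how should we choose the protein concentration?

The choice depends on how much of a mutant's failure belongs to one activity. If the missing part supports several, charging everything to that activity makes it look worse than it is. Here binding is the advertised loss, and recognition by the kinase corresponds to the tryptophans' extra job or to SRF. Assuming negligible affinity, we would add so much protein that the probe was nearly saturated, and stabilisers would go unseen.

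The deletion resembles a knockout in cells, but weakens the fully phosphorylated peptide only about 3- to 23-fold. It even outbinds a related, functional tail. Scale from the parent to predict a Kd of 1.2 to 10 µM, and confirm by titration. One-fifth occupancy needs protein at a quarter of Kd, or about 0.3 to 2.5 µM. Because the deletion also impairs phosphorylation, measure that separately on phosphate-affinity gels when testing hits in cells.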